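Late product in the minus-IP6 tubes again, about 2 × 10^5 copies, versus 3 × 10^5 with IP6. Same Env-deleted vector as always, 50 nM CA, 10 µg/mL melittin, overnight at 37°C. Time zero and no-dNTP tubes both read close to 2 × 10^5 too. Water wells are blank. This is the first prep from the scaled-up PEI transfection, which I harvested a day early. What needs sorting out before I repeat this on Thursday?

Sort out plasmid carryover first. You have 2 × 10^5 copies at time zero and without dNTPs, so the minus-IP6 tubes show no detectable synthesis, and the blank water wells point toward the prep. A scaled-up PEI transfection harvested early could easily leave more plasmid, and PEI partly shields it from nucleases. The extra 10^5 copies with IP6 may be real, but that is only about 0.6 cycles.

Before Thursday, run your existing time-zero DNA with primers for the plasmid backbone, such as the ampicillin resistance gene. Abundant backbone would confirm carryover. Alternatively, digest with DpnI, which cuts bacterially methylated plasmid but spares reverse transcripts, provided your amplicon spans a GATC site.

To rescue the prep, treat intact particles with DNase I at about 100 U/mL, with 10 mM MgCl2 and 1 mM CaCl2, for an hour at 37°C. If you already treat, check that the enzyme was scaled up too. Then pellet through 20% sucrose and resuspend in fresh buffer. The nuclease must be gone before you add melittin, or it can destroy your product. Remeasure p24 and test an aliquot, aiming for at least a 100-fold drop in background.

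If backbone is absent and DpnI does nothing, extract a buffer-only reaction to check for amplicon contamination in the ERT or cleanup reagents, which qPCR water wells would miss. If that is clean, DNA made inside the particles before harvest is the remaining candidate, though it is rarely this abundant for late products.

On Thursday, keep the CA, melittin and incubation unchanged. Run plus and minus IP6, time zero, no dNTPs and an RT inhibitor control such as 10 µM efavirenz, alongside an older good prep if you have one. If the background won't come down, make a fresh batch, washing the cells and changing the medium after transfection, and harvest at your usual time.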